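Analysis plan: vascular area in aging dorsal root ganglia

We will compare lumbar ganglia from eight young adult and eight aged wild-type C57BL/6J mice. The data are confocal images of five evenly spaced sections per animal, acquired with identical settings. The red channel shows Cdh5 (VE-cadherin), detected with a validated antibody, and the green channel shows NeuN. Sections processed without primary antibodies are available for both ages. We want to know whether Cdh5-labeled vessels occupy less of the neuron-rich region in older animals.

A Cre reporter records a cell's ancestry, because excision persists long after the promoter falls silent. This matters with constitutive Cdh5-Cre (JAX 033055), which marks nearly all dorsal root and nodose ganglion neurons, probably through brief embryonic activity, while sparing sympathetic stellate neurons. In that cross, reporter area would overstate vascular area, and neuronal counts or a Tie2-Cre comparison would be warranted.

Our mice are wild type, and their signal comes from an antibody against protein present at fixation. There is no excision to preserve an embryonic signal. We will therefore measure stained area in the usual way.

1. We will code the files so that the analyst cannot identify age, and exclude folded or torn sections before decoding.
2. We will outline the neuron-rich region using NeuN, leaving out the capsule and nerve roots.
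3. We will inspect the sections lacking primary antibodies to establish background, including the autofluorescent lipofuscin that accumulates with age. From these we will fix one threshold and one rule for excluding pigment granules.
4. We will apply those settings to every red image and inspect overlays to confirm that the masks follow vessel profiles.
5. For each mouse, we will sum the Cdh5-positive area within the five outlines, divide by the summed outline area, and multiply by 100.
6. We will plot all sixteen values and compare ages with Welch's t-test, reporting the difference in means and its 95% confidence interval. The mouse is the experimental unit.

A lower percentage in aged animals will be reported as reduced VE-cadherin-positive vascular area. No recombination survey or second driver is needed.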